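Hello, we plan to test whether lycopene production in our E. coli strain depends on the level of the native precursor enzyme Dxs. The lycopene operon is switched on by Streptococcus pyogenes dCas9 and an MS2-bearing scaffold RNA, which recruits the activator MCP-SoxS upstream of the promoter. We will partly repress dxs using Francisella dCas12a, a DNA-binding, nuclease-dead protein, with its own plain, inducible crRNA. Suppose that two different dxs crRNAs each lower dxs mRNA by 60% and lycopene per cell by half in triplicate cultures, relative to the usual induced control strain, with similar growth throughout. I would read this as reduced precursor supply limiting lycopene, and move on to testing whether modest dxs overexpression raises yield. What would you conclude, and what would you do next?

The main question is whether the repression system could lower lycopene by some route other than dxs. Because the operon depends on CRISPR activation, anything that weakened the activator would imitate precursor limitation.

Competition between guides would be a serious concern if both used dCas9, since inducing a second guide could displace the scaffold RNA, though labs report mixed results on this effect. Here, however, dCas12a and dCas9 recognise different RNA handles and do not load each other's guides. The plain crRNA also has no MS2 hairpin, so it cannot draw MCP-SoxS away from the promoter. Nuclease-dead Cas12a generally retains its RNA-processing activity, but that acts on its own repeat, and there is no reason to expect it to cut the scaffold. These routes do not fit the design.

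Off-target binding is unlikely to give the same transcript and product changes with two different crRNAs. General burden or inducer effects are also poor explanations, because the control is induced, growth is similar throughout, and a short RNA costs little to make. Reporting lycopene per cell removes a simple difference in biomass.

Effects on neighbouring genes deserve a moment, since both guides would share them. From knowledge of the E. coli genome, dxs follows ispA in an operon, and ispA also contributes to lycopene precursors. A transcriptional roadblock within dxs should chiefly affect dxs and what lies downstream, though. Any loss of ispA message would still amount to reduced precursor supply, and expressing dxs alone is already the natural next test of that enzyme's role.

What remains is a halving of product after a 60% fall in the message for the pathway's entry enzyme, which is biochemically reasonable. It does not guarantee a gain in the other direction, because control may pass to a later step above native Dxs levels. That is the question the proposed experiment asks.

The reading is sound and can be held with good confidence: lowering dxs limits lycopene through precursor supply. The work should proceed to modest dxs overexpression as planned, with no additional controls needed first.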